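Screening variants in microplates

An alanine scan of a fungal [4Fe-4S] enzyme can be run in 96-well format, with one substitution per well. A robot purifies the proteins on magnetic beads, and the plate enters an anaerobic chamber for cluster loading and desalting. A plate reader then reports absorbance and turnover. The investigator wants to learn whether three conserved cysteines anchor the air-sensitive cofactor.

Every well is read only after cluster loading, which can conceal a missing ligand. Such a variant may regain almost full absorbance and roughly two-thirds turnover, escaping detection. Add a reading directly after elution, keeping air exposure uniform. At both stages, divide each well's blank-corrected A410/A280 by the wild-type ratio, and flag wells that start low but recover. Because tolerance varies and is thinly documented, include all cysteine doubles and the triple, verify folding, and look for progressive loss. Choose the triple as the provisional negative control, since singles may stay active.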